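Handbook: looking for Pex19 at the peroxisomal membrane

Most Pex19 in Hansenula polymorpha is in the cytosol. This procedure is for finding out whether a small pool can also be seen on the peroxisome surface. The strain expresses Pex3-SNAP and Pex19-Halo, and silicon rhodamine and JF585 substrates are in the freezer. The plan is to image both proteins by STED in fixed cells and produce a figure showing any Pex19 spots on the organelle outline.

1. Confirm that the aim is detection. Correlating a faint, sparse partner such as Atg30 along the membrane would favour confocal GFP for that partner, because noise weakens correlations. Finding spots requires no such profile.
2. Stain Pex3-SNAP with silicon rhodamine and Pex19-Halo with JF585, so that each protein has its own channel.
3. Record both by STED, because this reveals tiny membrane spots of Pex19 that confocal GFP misses.
4. Overlay the channels, using the Pex3 ring to locate the membrane, and make the figure from these dual-STED images.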